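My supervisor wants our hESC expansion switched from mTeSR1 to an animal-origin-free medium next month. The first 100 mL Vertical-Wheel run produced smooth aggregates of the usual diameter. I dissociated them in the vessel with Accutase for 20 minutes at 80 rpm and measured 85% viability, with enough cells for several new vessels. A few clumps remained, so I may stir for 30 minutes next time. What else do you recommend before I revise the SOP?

Hold off on the longer stir, and first find out what fraction of the culture you collected. In a new medium, half or more can vanish during stirred dissociation with viability still in the eighties. The counter misses cells that have ruptured or stuck in released DNA. Clumps can persist alongside this damage, and normal aggregate diameter does not exclude it.

1. Grow an expendable vessel in the candidate medium beside an mTeSR1 control.
2. On harvest day, keep every aggregate suspended, usually at 40–60 rpm, and remove 3 mL from each. Write down the remaining volume. This sample is essential, because it tells you what was there to collect.
3. Spin it down and incubate in 1 mL Accutase for 20 minutes at 37°C. Flick at five-minute intervals and triturate only afterward. Count three times, then divide the mean by three to undo the concentration.
4. Harvest each vessel as before. Look for uniform cloudiness, and record strings, residual aggregates or oddly clear liquid.
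5. Calculate percent recovery as 100 × (harvested cells/mL × resuspension volume) / (pre-harvest cells/mL × remaining volume).
6. Derive a pass limit from replicate mTeSR1 harvests. Follow up anything below it, even if you can reseed.

If the tube predicts far more cells than the vessel delivers, overdigestion is a poor explanation, since both had 20 minutes of enzyme. Suspect that cells grown in this medium tolerate the stirring less well. Compare lower speeds, gentle dissociation outside the vessel, and several Pluronic concentrations during culture. Shear is a working hypothesis and these fixes are unvalidated, so let measured recovery choose among them.

Revise the SOP only after recovery, fold expansion and morphology stay steady over at least three serial vessel passages with your final harvest method. Growth can fade after an excellent first passage, so check that log cumulative expansion climbs in a straight line over time.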